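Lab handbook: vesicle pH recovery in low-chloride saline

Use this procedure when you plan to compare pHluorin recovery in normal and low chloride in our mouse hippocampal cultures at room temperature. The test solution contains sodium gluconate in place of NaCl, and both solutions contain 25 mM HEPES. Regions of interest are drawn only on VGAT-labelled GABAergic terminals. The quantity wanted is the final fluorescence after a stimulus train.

The standard gluconate swap in 25 mM HEPES has a flaw at glutamatergic boutons, where it leaves a plateau that low chloride alone would not. GABAergic terminals in these cultures reacidify normally despite substitution, so it is suitable here.

1. Confirm the VGAT label in each region, since glutamatergic neighbours would contaminate the trace.
2. Change solution shortly before stimulating, so that vesicles recycle in the intended saline.
3. Normalise to the end of the train, to allow for differences in release.
4. Fit and compare the final levels, keeping the standard solutions.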